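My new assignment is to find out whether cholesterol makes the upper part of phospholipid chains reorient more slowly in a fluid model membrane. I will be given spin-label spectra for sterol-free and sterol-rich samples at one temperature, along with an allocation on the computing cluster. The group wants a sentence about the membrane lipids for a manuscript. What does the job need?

My sentence is about lipids, but the spectra come from a nitroxide. Broader lines won't even prove that the nitroxide slows, since order broadens them too. And in fluid DPPC simulations, cholesterol roughly doubles a carbon-5 probe's effective time while the host segment becomes much more ordered and keeps nearly the same time. Labs disagree on this, so I need to check our membrane.

I'll run independent all-atom simulations of both labelled compositions. The axis affects the answer, so I'll cross the two N–C bonds for the probe and the two C–H bonds at the corresponding host carbon. For each unit axis, I'll average P2(u(0)·u(t)) over molecules and starting times, extending the runs until it levels off. Then I'll fit (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S², keeping the order S apart from the time wτ1 + (1 − w)τ2.

I'll compare predicted spectra with ours, and try NMR relaxation as a test of the host's simulated C–H motion. I'll credit the lipids with the probe's slowdown only if their two factors agree within small errors.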